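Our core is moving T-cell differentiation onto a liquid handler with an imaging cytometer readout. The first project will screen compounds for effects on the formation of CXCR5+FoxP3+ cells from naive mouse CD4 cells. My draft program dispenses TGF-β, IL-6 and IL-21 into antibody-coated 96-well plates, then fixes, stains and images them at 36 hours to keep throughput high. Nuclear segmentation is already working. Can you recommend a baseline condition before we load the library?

A 36-hour image would count cells passing briefly through a double-positive state as successful differentiation. With IL-6 and IL-21 present, almost all FoxP3 disappears by day 3.5, so your hits might merely alter the timing of that loss. Tregs from immunised mice resist this effect, whereas freshly induced cells do not.

Remove both cytokines from the program. Have the robot deliver 4×10⁴ cells in 200 µL complete RPMI to flat-bottom wells coated with anti-CD3 and anti-CD28, 2 µg/mL apiece. In the same run, dispense TGF-β, anti-IFN-γ and anti-IL-4, optimising from 5 ng/mL TGF-β and 10 µg/mL per antibody. Prompt TGF-β induces both proteins. Omit IL-2, which lowers CXCR5, and anti-IL-2, which lowers FoxP3, because secreted IL-2 already provides the right balance.

Move imaging to 84 hours, with no replating. Double-positives should then approach or exceed 40%, despite being sparse at 36 hours. Set thresholds using no-TGF-β, added-IL-2 and IL-6/IL-21 wells. As that yield has been established in just one laboratory, check a duplicate plate by flow cytometry before screening.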